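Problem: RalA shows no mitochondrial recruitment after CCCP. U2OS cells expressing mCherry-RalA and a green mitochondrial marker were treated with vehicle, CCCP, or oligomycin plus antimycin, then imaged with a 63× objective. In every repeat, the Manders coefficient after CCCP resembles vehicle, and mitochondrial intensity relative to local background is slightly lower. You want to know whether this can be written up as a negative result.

Likely cause: RalA may be accumulating where these measurements cannot credit it. CCCP tends to produce Ral puncta adjacent to mitochondria, whereas oligomycin plus antimycin tends to produce encircling rings. Adjacent puncta add little signal inside the mask. When they fall in the background region, they push the ratio down. Repeating the experiment simply repeats this error.

Work through the following steps.

1. Examine intensity profiles across mitochondria for each treatment. Overlap is adequate when the channels peak together. If they peak apart, continue with all conditions, including vehicle.
2. Pass both channels through median and top-hat filters, and threshold them into binary masks.
3. Step a square window across the image, recording mitochondrial pixels (m), RalA pixels (p) and pixels occupied by either (u).
4. Assign each window min(m/p, p/m) × (m + p)/(2u), using zero when either channel is absent. Average the nonzero scores. Identical masks give 1, and equal areas lying side by side give 0.5.
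5. On pilot controls, test window widths in powers of two from 4 pixels to the cell's width. Small windows miss neighbors, and large ones only compare total areas. A width of 64 pixels is plausible at 63×, depending on pixel size.
6. Freeze the width that best separates the controls, apply it to fresh data, and compare means from independent experiments.
7. Repeat with other thresholds and count the dropped windows, since both affect the index.
8. Compare puncta-to-mitochondria distances with those of puncta scattered randomly within the same region. Depolarized mitochondria bunch near the nucleus, which alone can increase proximity.
9. Confirm depolarization, for example with TMRE in parallel untransfected wells. Report no detectable relocalization only if the drug worked and proximity is also unchanged.

Evidence for the index is limited to overexpressed proteins in one cell line, and the direct distances in step 8 may serve equally well. Neither demonstrates contact or membrane insertion.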